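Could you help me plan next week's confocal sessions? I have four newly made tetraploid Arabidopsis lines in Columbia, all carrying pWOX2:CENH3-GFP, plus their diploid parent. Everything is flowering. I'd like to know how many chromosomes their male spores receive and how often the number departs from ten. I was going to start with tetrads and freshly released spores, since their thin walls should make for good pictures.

Use older spores, at the late uninucleate stage. Tetrads and young microspores typically contain a green autofluorescent dot that mimics a centromere and disappears only at the mid-uninucleate stage. WOX2 labeling appears later still, so your planned samples could show one dot regardless of chromosome number.

1. Confirm that the lines retain endogenous CENH3, which the C-terminal fusion cannot replace. Keep your promoter, since 35S gives no gametophytic signal and LAT52 floods pollen with fluorescence.

2. Spend the first session finding the counting window. Image bud series from the diploid parent and nontransgenic Columbia with identical settings. Look for the stage where the nontransgenic dot is gone and the reporter's nuclear dots are clear. Labs have had mixed results, so establish that this works in your plants.

3. Select enlarged, vacuolate spores with one decondensed nucleus. Reject cells with doublets, which are dividing. Skip older pollen too, because vegetative labeling turns diffuse and the generative and sperm nuclei are too compact.

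4. Take z-stacks through each entire nucleus, aiming for three replicates of at least 100 spores per line, including the parent. Flag unusually large or bright dots as probable merged centromeres.

5. Compare whole distributions. The diploid should peak at five, with roughly one spore in seven falling short and essentially none above. Your tetraploids should peak at ten, with more scatter.

6. Read the two tails differently. Eleven or twelve dots are good evidence of gain, but nine may mean either loss or undercounting. Spores at or just below twenty are probably unreduced.

7. Confirm suspected losses with meiosis II spreads, and check tetrads for micronuclei. Simply calling every departure from ten aneuploid would overstate the rate.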